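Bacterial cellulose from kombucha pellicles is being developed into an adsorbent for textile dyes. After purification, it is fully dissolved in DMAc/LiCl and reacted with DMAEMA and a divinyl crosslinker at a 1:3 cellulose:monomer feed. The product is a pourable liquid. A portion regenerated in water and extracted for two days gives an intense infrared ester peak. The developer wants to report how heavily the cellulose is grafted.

**1. What would a quick report of heavy grafting get wrong?**

It would credit the cellulose with polymer that may mostly be separate PDMAEMA microgel. These crosslinked particles become embedded during regeneration and survive extraction, potentially raising the band ratio by an order of magnitude.

**2. How should the remaining liquid be measured?**

Take out the particles, which are roughly 30 µm wide, before adding water. Mix one volume with four of DMAc/LiCl (6.6 wt% LiCl), centrifuge for 10 minutes at 1,450 × g, and filter the supernatant at 10–16 µm. Regenerate the filtrate in excess water. Soak this solid and the pellet separately for five days, replacing the water at two-day intervals, then vacuum-dry. Report the regenerated solid's 1724/897 cm⁻¹ intensity ratio and the pellet's mass.

**3. What needs checking?**

Evidence for bacterial cellulose is thin, so compare the new ratio with the original one. The pellet should absorb at 1724, 2769 and 2824 cm⁻¹, while a band at 897 cm⁻¹ warns of lost cellulose. Ester remaining after separation does not by itself establish attachment.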